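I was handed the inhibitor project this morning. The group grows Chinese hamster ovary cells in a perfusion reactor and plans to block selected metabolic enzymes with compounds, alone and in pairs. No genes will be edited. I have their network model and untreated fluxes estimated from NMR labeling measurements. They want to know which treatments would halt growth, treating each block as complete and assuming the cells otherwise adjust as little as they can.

If I rush this and minimize flux differences, I could report that a compound stops growth when an equivalent model says it doesn't. An equation entered at one tenth the size carries ten times the flux. Changing it then costs ten times as much, or a hundred times with squares. A fully inhibited enzyme enters the mathematics just as a deletion does, so I face the same problem.

I need Minimization of Metabolites Balance. It compares how fast each metabolite is produced, and coefficient times flux is unaffected by the size of the equation.

First I'll give each reversible reaction two nonnegative directions, in both the matrix S and the untreated fluxes w. Next I'll build tₘ(v) = Σᵢ max(Sₘᵢ, 0)vᵢ for everything inside the cell. ATP and NADH stay in, as they help pin down the answer.

For each treatment, I'll zero the targeted reactions, retain the other bounds and Sv = 0, and add tₘ(v) − pₘ + nₘ = tₘ(w) with pₘ, nₘ ≥ 0. The quantity to minimize is Σₘ(pₘ + nₘ). With that value locked, I'll minimize Σ|vᵢ − wᵢ|/|wᵢ|, skipping zero references. That second pass is blind to newly used routes, so it only settles ties. Then I can read off biomass flux.

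My key test is to multiply a few equations by ten and divide their bounds and reference fluxes by ten. Any shift in growth or distance means I have a bug. I'll also look for reactions running both ways to pad turnover, adding binary direction switches if needed, and push growth to both extremes at the best distance to see whether it is unique. Finally, I'll rerun with other untreated states that match the NMR equally well.

I know of little validation outside yeast, so I'll put growth-maximizing predictions beside mine and ask for test cultures. Most real interactions may escape both calculations.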